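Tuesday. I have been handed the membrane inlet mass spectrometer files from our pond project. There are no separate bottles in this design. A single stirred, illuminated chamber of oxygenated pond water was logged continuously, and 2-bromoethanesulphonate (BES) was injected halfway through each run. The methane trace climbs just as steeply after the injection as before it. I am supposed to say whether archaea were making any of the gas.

BES can stimulate methane production in lit, oxygenated water, even many-fold, as well as inhibit methanogens. Assuming no drift, my slope before minus my slope after equals eM − S: the inhibited fraction times methanogenic production, less the stimulated production. A straight trace could conceal two opposing changes, however precise the instrument, so I cannot bound M. I need mcrA and methanogen 16S rRNA genes and transcripts from the start and end of an undosed run. Sensitive assays finding nothing would support a minor role. For now, I will write "no net BES effect."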